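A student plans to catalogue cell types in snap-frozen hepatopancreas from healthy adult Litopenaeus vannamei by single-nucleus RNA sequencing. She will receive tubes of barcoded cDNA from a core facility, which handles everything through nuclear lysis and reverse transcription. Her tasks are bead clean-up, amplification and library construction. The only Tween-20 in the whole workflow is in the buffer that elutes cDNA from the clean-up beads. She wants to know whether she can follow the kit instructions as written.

**1. When is Tween-20 a concern with this tissue?**

It is a concern while nuclei are being extracted from frozen pieces. Bench experience is that the usual Tween-20 extraction leaves them too degraded to use, although the detergent has not been established as the cause. The default at that stage is to mince and pipette for about two minutes in cold buffer without detergent, then strain twice.

**2. What does the Tween-20 touch in her workflow?**

It touches beads and cDNA. Nuclei must stay whole until they are captured, so that each one's transcripts receive a shared barcode. By the time she starts, the nuclei have been deliberately lysed and the barcodes are part of the cDNA molecules. There are no nuclei left to damage.

**3. Should she alter the elution buffer?**

No. Removing the detergent would protect nothing and would mean departing from the kit's established recipe. She should clean up and amplify the cDNA as instructed, check its yield and size distribution as usual, and build her libraries.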